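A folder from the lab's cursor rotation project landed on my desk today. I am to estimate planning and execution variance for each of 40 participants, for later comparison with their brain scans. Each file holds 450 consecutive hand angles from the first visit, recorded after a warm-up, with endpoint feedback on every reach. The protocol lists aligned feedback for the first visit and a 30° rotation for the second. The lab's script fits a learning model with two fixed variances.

Before I use the script, I should ask whether anything would make those variances change within a file. The case I know about is adaptation. A sudden rotation pushes the fast learning state far from zero, and its planning variance seems to rise with it, roughly as s² + κ²x_f². A fit with fixed variances then puts too much noise in execution and too little in planning.

These files are all from the first visit, though, when the feedback was aligned. Nobody had met the rotation yet. The fast state would only have hovered around zero as people corrected small misses, so the extra term has almost nothing to describe, and κ would be poorly determined.

I will use the script as it stands. For each participant, I will maximize the Kalman likelihood over retention, error sensitivity and the two variances, skipping the measurement update wherever a reach is missing. I will try several starting values, then simulate and refit to get error bars. The results can go forward labeled as noise estimates for unperturbed reaching.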